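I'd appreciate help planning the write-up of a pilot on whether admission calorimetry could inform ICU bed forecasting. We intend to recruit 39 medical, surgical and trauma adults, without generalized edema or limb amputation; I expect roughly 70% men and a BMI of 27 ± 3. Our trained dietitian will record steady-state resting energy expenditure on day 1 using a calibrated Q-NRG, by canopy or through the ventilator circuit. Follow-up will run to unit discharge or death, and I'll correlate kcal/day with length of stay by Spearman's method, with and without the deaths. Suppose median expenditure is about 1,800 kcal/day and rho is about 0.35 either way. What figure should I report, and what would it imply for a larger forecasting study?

I'll start with the oxygen consumed and carbon dioxide produced by the tissues. Larger people exchange more of both, so could the correlation simply reflect size? A BMI of 27 ± 3 limits variation in build, although height and sex still vary. If size correlated with expenditure at roughly 0.6, it would need to correlate with stay at nearly 0.6 to explain a rho of 0.35. That seems implausibly strong in a group with few extremes of weight. Besides, a forecast can legitimately use information that partly reflects size, so I see no reason to replace kcal/day with kcal/kg.

Next the gas has to reach the analyser. Some could escape through leaks, and carbon dioxide can move into or out of body stores, but a trained operator taking calibrated, steady-state readings should keep those errors to roughly 5%, or 90 kcal/day. That is small beside a likely between-patient spread of 300–400 kcal/day, so I would expect little rearrangement of ranks.

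The reading is then paired with length of stay, where an early death looks like a quick recovery. Both free a bed, however, and obtaining the same rho without the deaths suggests that they aren't driving the association.

I would report Spearman's rho of 0.35 for all 39 patients, with a rough 95% interval of 0.03 to 0.60 and p around 0.03. The survivor-only result belongs alongside it, and the median of 1,800 kcal/day, with its interquartile range, describes the cohort. This is a modest positive association, corresponding to about 12% of the variance in ranks, which justifies a larger study but would forecast individual stays poorly on its own. Confirming it with 80% power would take roughly 65 patients, or about 200 if the true rho is 0.2. For forecasting, I would plan on several hundred and test whether calorimetry improves validated predictions beyond severity, diagnosis, ventilation, age, sex and weight.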